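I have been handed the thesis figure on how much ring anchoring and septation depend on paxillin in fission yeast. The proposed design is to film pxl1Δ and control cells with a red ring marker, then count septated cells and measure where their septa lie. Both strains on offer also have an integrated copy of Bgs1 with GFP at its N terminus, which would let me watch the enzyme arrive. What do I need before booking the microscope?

First I must get pxl1Δ and control strains with untagged Bgs1. The GFP-Bgs1 background partially suppresses both sliding and the septation defects of this mutant, so a matched tagged control will not give me the full size of either.

I can start by staining early log-phase cells with 50 μg/ml Calcofluor White. With cell length L and septum-to-nearest-tip distance d, percent offset is 100 × (L/2 − d)/L. I expect about a third of mutant septa to exceed 10%, and virtually no control septa. I will count cells with one septum and cells with several separately, and score the strains with the red marker alongside unmarked ones.

Staining gives only the final position. For movement, I can film Rlc1-RFP and GFP-Atb2 every three minutes at 28°C in 5 μg/ml Calcofluor White. Sliding stops when the septum appears. If the primary septum helps hold the ring, as seems likely, Bgs1 is an especially awkward protein to alter here.

I will use the offered strains to locate Bgs1, naming their background, and take the figure's defect sizes from untagged Bgs1 cells.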